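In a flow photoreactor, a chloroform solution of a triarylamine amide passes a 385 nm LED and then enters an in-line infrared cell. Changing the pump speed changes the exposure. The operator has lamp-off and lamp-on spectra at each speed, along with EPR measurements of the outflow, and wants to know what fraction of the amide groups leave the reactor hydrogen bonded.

Consider what contributes to the free N–H band. Let b be the fraction of amides that are hydrogen bonded. Let m be the fraction that are unbonded but have lost this absorption through photo-oxidation. With total molecular concentration c, path length ℓ and integrated absorptivity ε for dissociated neutral molecules, the band area is

A = cℓε(1 − b − m).

Rearranging gives

α = 1 − A/(cℓε) = b + m.

In unexposed feed, m is zero and α estimates bonding. After exposure, m is unknown, so only b ≤ α follows.

EPR cannot supply m. Radical cations apparently draw neutral molecules into mixed-valence aggregates, so m can be several times the radical fraction. Those species absorb near 3200 and 1566 cm⁻¹, so a red shift alone cannot establish b either.

At each speed, therefore, report bonding as "at most α" with the radical content. An increase requires growth near 3290 and 1655 cm⁻¹ beyond a lamp-off run of matching age and temperature, supported by prompt scattering. The assignments have limited support, so check which bands follow your EPR signal.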